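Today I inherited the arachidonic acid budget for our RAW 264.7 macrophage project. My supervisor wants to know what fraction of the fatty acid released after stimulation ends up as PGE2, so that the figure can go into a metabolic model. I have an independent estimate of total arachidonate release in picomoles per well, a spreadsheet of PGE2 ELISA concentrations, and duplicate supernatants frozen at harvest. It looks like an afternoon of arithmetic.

The fraction needs an absolute numerator, and the ELISA may not supply one. These cells also send arachidonate into PGD2 and other cyclooxygenase products. If the antibody recognizes them, I will credit the PGE2 branch with its neighbors' output. The spreadsheet is safer as a guide to whether overall prostaglandin production rose.

I will therefore get the numerator from liquid chromatography with tandem mass spectrometry. I need to spike 3 ng of PGE2-d4 into each mL to track losses, extract the lipids, and separate them on C18. Authentic standards must show PGD2 clear of PGE2, as their shared transition cannot distinguish them. The PGE2/PGE2-d4 area ratio and an accompanying standard curve give nanograms, which I divide by the volume extracted. My fraction is then (ng/mL × 2.84 × mL per well) divided by picomoles of arachidonate released.

The evidence for kit overestimation is uneven, so I will assay the duplicates by ELISA and compare each pair. Unless they agree, any ELISA-based fraction remains a probable upper estimate.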